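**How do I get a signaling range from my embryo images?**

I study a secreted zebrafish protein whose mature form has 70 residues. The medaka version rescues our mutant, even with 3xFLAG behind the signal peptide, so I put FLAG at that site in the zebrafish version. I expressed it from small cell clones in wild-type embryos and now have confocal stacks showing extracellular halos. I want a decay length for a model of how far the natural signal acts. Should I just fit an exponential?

**Best answer**

The usual fit, I(x) = A exp(−x/λ) + background, describes the spread of your fusion, which you have not shown to be active. Interchangeable orthologs can differ in charge, terminal packing and processing, so a tag harmless to the medaka protein could completely disable yours. A dead protein can still be secreted, and if it no longer binds its partners, λ could mislead your model.

First score rescue quantitatively in mutants given your fusion, alongside wild type, untreated mutants and mutants given the untagged version. Allow for getting no rescue at all: make a shorter tag and another insertion site now, and keep the medaka construct going. If intact protein is repeatedly secreted without rescuing, switch constructs.

Fit profiles only from a fusion that works. If that leaves only medaka, label λ as a surrogate estimate. Check the location of untagged zebrafish protein by blotting extracellular and cellular fractions with an antibody against it, including compartment markers and a lysis control. That tests the compartment, but equal range remains an assumption of your model.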